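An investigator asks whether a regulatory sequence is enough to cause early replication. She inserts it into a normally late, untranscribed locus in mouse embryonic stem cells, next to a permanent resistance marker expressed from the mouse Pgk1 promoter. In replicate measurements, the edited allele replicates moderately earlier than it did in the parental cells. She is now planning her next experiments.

**Has she shown that the sequence is sufficient?**
She has not, because mouse PGK alone can advance a late locus, probably through transcriptional elongation.

**How should she rebuild a marker that must stay?**
She should use sequence-verified human PGK, which rarely advances timing if its transcript is short and terminated. Driving a long gene forfeits that advantage.

**How can she tell whether the replacement is neutral?**
Evidence from other sites is no guarantee, so she should insert the new cassette alone at her locus and confirm that timing stays within replicate variation.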